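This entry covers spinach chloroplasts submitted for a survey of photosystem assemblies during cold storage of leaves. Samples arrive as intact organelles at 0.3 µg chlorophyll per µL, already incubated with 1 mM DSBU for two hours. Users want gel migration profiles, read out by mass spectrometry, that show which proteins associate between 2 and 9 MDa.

1. Plan on SDS extraction. Prior cross-linking makes chloroplasts hard to dissolve in digitonin, and dodecyl maltoside yields mainly species below 2 MDa. The covalent bonds keep linked subunits together in a harsher detergent.
2. Compare all three detergents on spare material, because the supporting evidence is limited and comes from Arabidopsis. Score summed iBAQ and cross-link counts per high-mass slice, since faint staining can hide good recovery.
3. Add one volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA to reach 1% SDS.
4. After 20 minutes at room temperature, spin for two minutes at 20,000 × g to remove debris.
5. Load 20 µg chlorophyll equivalents on a large-pore gradient gel, with 0.1% SDS in the cathode buffer. Leave out all Coomassie, as SDS provides the charge.
6. Run an uncross-linked SDS extract alongside to test whether the heavy signal requires DSBU.
7. Label masses as apparent, because native markers may not calibrate these assemblies.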